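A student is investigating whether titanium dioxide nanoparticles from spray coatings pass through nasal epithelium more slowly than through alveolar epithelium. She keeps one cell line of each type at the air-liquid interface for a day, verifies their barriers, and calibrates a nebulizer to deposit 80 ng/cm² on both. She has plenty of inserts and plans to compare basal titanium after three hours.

**Why might equal deposits give unequal exposures?**

Each line builds its own liquid covering, and the thickness can differ severalfold. Particles in a thicker covering are more dilute and have farther to go. Low basal titanium at three hours therefore need not mean that the cells transport slowly.

**What should she measure before spraying?**

She should pipette the liquid from about ten unrinsed spares per line at exposure time. Its thickness in µm equals 10 × µL collected / cm² of insert. Films under about 10 µm require confocal imaging or an upper bound. After adding the thickness of the nebulized liquid, she can estimate concentration in µg/mL as 10 × 80 / total thickness.

**How can she tell a delay in the liquid from a delay in the cells?**

She should assay two apical rinses, the cells and the basal medium as three separate samples, both early and late. Titanium that lingers in the thicker covering before crossing suggests a liquid effect. Since that mechanism is not established, she should then alter thickness deliberately, verify the barriers again, and see whether the delay changes.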